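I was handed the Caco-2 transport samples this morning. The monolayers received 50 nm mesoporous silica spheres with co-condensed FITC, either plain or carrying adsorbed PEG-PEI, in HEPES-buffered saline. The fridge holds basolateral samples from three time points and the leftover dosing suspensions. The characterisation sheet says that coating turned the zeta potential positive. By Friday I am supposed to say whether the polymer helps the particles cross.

First I must dissolve everything, with separate standards for each formulation. I will dilute each dosing suspension in transport buffer, bring standards, blanks and samples to 1 M NaOH, and rock them overnight. Then I will read at 490 nm excitation and 520 nm emission and take (signal − blank)/slope from the matching curve.

The positive charge tempts me to expect brighter fluorescein, yet PEG-PEI can dim these particles about 5- to 20-fold. With spheres this small I should plan for twentyfold, enough for a direct reading to hide better transport. Dissolution puts both labels in the same alkaline surroundings.

That range has little evidence behind it, so I need my own value of R = (coated − blank)/(bare − blank). I will match silica concentration, gain, incubation and washes, and check the supernatants for dye. If digestion moves R towards 1, I will suspect the dye's environment. If a gap stays, I will suspect lost dye.

A faint basolateral signal could still be leaked label, and I must say so on Friday.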